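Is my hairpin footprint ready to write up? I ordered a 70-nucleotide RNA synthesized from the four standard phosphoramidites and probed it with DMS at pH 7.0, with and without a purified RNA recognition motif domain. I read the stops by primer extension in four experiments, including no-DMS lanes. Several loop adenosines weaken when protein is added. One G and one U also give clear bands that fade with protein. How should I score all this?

Yes, you can analyze it as a normal footprint.

A reactive U needs extra work when the RNA comes from cells, because it might be pseudouridine, which sequencing shows as plain U. That idea is tentative and experience varies between labs, so with a cellular sample you would check it by mapping with the carbodiimide CMCT. Your hairpin was built from standard phosphoramidites, however, so its uridines are ordinary and there is no modification to look for.

Here is how to score it.

1. Assign bands using a dideoxy ladder, remembering that the cDNA ends one nucleotide short of the modified base. Take particular care if the U lies next to an A or C.
2. Measure each band within the detector's linear range. Normalize lanes for loading, and make sure bands away from the binding site stay steady. Uniform fading could mean that the protein or its buffer is consuming DMS.
3. Subtract the matching no-DMS signal, and exclude positions dominated by spontaneous stops.
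4. For each experiment, divide the free RNA intensity by the intensity with protein. Include your G and U, as these can respond to binding too. If a band falls to background, report it as fully protected instead of quoting an unstable ratio.
5. Average the ratios and show their spread. The customary cutoff is a 1.5-fold change averaged over at least three experiments, so your four are enough.
6. If you also predict the fold, use the free RNA's A and C values. Mark G and U as missing in that file while keeping them in your figure.

Describe the U as a uridine whose reactivity probably reflects its local environment, and call it protected if it passes the cutoff. Protection can come from either contact or a change in RNA shape, so avoid claiming that the protein touches each protected base.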